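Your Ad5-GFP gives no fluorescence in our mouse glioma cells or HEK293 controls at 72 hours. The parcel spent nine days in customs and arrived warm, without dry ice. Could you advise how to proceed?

The virus most likely lost infectivity in transit, and the best course is a replacement. HEK293 cells should be clearly green within 24 to 48 hours, so this result tells you nothing yet about your glioma cells.

1. Please send us the lot number, tracking record and any photos of the parcel so we can work out a new shipment. Have the import paperwork ready beforehand, and we should use a courier that replenishes dry ice during customs holds.

2. Meanwhile, check your microscope with a known GFP sample. You can also put 1 and 10 µL of stock on HEK293 cells in a 24-well plate to exclude underdosing. Any surviving virus could be amplified and retitered if reshipping is slow, but don't use this vial for experiments.

3. Store the replacement in single-use aliquots at −80 °C and confirm it on HEK293 at 1 to 10 PFU per cell.

4. Test the glioma cells at 10, 100 and 500 PFU per cell, since mouse lines with little CAR receptor need higher doses.

If only the glioma cells stay dark with fresh virus, suspect poor entry or, if GFP depends on late viral expression, the replication block common in mouse cells.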